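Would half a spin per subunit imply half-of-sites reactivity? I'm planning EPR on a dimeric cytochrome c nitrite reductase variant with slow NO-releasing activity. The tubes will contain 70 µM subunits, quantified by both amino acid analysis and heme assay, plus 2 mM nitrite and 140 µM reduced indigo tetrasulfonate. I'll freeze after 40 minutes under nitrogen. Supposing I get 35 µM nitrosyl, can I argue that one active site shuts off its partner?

Best answer: Referees usually blame odd stoichiometries on protein concentration, but your two independent assays answer that. My concern is taking a stoichiometry from a bound state that keeps emptying, with little in hand to refill it. Competition between emptying and refilling can yield any fraction, including a persuasive one-half.

In your tubes, NO leaves and turnover depletes the dye. Together with slow nitrosyl formation, that can leave roughly a third to a half of full occupancy, so you could be proposing communication between subunits that act independently.

Shift the dissociation equilibrium back with excess NO before interpreting the number. Reduce for 30 minutes, freeze a reference, and give the remainder 30 equivalents of the donor DEANO, here 2.1 mM, from alkaline stock. Leave it capped for a further hour, because nitrosyl accumulates slowly in some variants. If the dilution-corrected count approaches one per subunit with a similar line shape, both sites can hold NO at once, and the original half is no evidence for your model.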